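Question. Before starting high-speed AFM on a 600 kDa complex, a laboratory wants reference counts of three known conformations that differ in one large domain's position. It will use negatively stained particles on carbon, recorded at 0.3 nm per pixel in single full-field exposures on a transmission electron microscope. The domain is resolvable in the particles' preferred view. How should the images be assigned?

Model answer. The natural method, comparison with static templates, assumes that all parts of an image show the same pose. If such an assumption is wrong, the fitted quantities shift to cover for it. This happens in high-speed AFM, where a tethered molecule moves between successive lines and a wrong conformation may best match the torn outline.

That distortion needs an image acquired one line after another. These micrographs expose every pixel together, so there are no scan lines to fall out of register.

Ordinary projection matching is therefore appropriate. Calculate projections of the three structures over plausible orientations and filter them to the resolution of the stain. Centre and normalise the particle images, search state and orientation together, and count the best matches.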